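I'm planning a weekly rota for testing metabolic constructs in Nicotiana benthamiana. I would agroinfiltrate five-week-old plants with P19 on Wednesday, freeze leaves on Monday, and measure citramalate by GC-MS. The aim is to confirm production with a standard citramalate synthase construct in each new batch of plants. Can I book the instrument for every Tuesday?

**Best answer:** You are fixing one early endpoint for a metabolic product, which merits a moment's thought. Such deadlines mislead when the product takes longer to appear than the schedule allows. Sulfonamide-resistant E. coli colonies, for instance, get missed on plates read at the two days that suffice for other antibiotics.

In these leaves, the cautionary example is the polymer PHB. Made in the cytosol, it can be undetectable at days 3–5, probably through slow accumulation, and the working schedule is re-infiltration on day 5 with harvest on day 13.

Your product, however, is citramalate, which is soluble, made in one step and measurable by day 5 in this system. Wednesday to Monday gives you those five days. Infiltrate once, freeze on Monday alongside your usual pathway-free controls, and book the Tuesdays.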